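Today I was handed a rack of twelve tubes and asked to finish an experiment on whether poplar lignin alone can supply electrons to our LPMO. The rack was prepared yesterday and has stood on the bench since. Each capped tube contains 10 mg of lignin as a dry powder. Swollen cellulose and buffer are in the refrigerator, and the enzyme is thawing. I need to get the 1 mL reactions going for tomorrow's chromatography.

Setting up tubes a day early is common practice, and its weakness is that lignin left warm in buffer with cellulose can support less oxidation afterward. Labs do not all see that loss, so I would test any wet hold against a fresh mix.

But this lignin has never been wetted. Yesterday's work was only weighing, and I have no reason to redo it. I will use the rack as it stands, adding buffer, cellulose and enzyme together, and put it straight into the shaker.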